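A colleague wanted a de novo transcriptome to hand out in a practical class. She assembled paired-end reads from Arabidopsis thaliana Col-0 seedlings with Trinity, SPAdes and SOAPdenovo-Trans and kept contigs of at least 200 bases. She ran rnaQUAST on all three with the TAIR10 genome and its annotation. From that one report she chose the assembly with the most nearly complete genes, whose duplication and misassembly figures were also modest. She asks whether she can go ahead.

She can. Relying on one evaluation tool is risky when there is no genome and a read-based score has to stand in for the truth. In that setting, RSEM-EVAL tends to reward completeness while overlooking duplicates and false joins, and TransRate tends to reward clean contigs while overlooking fragmentation. Selecting the score then goes far toward selecting the assembler. How much they conflict differs between labs, so anyone without a genome should check by running both, alongside separate measures of full-length recovery and redundancy.

Her contigs, however, were aligned to a well-annotated genome of the same accession. Recovery, duplication and misassembly were each measured directly and reported separately. No combined score has weighed them on her behalf, and the ordinary procedure is enough.

1. Confirm that the genome and annotation files belong together and use the same chromosome names, so that alignments are credited to the right genes.
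2. Confirm from the logs that all three assemblers received the same reads. The length cutoff is already uniform.
3. Read recovery from the genes assembled to nearly full length by one contig. The figure for covered genes pools contigs and answers a different question.
4. Read the duplication ratio and misassembly count next to it. She has done this, and neither argues against her choice.
5. Keep the chosen assembly, and file the report with the software versions and commands.

She should not expect every annotated gene to appear, because seedlings do not express them all at sufficient depth. That limit applies equally to the three candidates and leaves the comparison fair.

There is no need to add two reference-free scores and arbitrate between them. They would give indirect estimates of properties she has already measured. The assembly can go to the class.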